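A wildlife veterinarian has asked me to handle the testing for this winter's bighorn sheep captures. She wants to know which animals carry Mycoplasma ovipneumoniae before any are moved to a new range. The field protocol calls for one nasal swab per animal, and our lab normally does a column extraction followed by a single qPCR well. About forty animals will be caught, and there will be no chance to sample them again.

A nasal extract can contain the target and still give a flat curve, because columns do not always remove inhibition. Diluting tenfold sacrifices only about 3.3 cycles and can restore a reaction that failed outright. Our single neat well could therefore find just a fraction of the positives that a diluted well would.

I'll budget two wells for every extract, one neat and one at 1:10, and count a specific product in either. I'll record which animals appear in only one well, since those counts tell me which input works better. For the others, I'll subtract neat Cq from diluted Cq and flag anything well short of 3.3.

The swab needs changing before capture day. Dilution cannot supply organisms that were never collected, and nasal testing may still miss most carriers. I'll ask her to reach the nasopharynx, where I expect richer target, less background DNA and fewer inhibited reactions. No animal should be cleared on a nasal negative.

Evidence from domestic sheep is slim and may not transfer. Normal shifts with no rescued samples would justify neat DNA.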